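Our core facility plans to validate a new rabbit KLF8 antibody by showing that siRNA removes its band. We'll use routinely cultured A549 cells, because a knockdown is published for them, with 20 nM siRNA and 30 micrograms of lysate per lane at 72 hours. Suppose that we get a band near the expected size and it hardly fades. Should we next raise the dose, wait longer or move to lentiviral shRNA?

All three fixes push harder on removal, while the belief that there is anything to remove comes secondhand. When a signal survives depletion, the depletion may be weak, but the signal may also belong to something else. If the real target is nearly absent, better delivery can't help, and a relative qPCR result can hide this by setting even a trace to one.

In untreated A549, KLF8 mRNA runs from undetectable to roughly half a part per million, notwithstanding that paper. A stubborn band would therefore probably be another protein. You could spend weeks escalating doses and never learn whether the antibody also recognises KLF8.

Change the test material, preferably before the first blot. Look through untreated or vehicle controls from several RNA-seq studies that had nothing to do with KLF8. Calculate 1,000,000 × KLF8 / the protein-coding total, and shortlist lines consistently well above one. Since the antibody is itself on trial, qualify your stocks by intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. Be wary of a Ct in the mid-thirties or about five or more cycles behind the housekeeping gene TBP. Run two independent siRNAs only in a line that clearly passes. Alongside them, load A549 transfected with KLF8 or empty vector, which should show whether the antibody sees the protein at all.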